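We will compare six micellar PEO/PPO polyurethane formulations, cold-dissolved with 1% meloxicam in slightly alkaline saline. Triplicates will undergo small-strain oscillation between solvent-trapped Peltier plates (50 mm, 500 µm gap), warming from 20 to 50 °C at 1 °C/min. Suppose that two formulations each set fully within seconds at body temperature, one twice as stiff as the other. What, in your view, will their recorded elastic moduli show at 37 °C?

I first want to know whether the samples can keep up with the ramp. With a water-like thermal diffusivity of roughly 0.14 mm² per second, heat crosses a 0.5 mm gap in about two seconds. Setting also takes only seconds, while the ramp spends a full minute on each degree. Even a combined lag of ten seconds amounts to less than 0.2 °C. That would matter if 37 °C fell on the steep part of a transition, but both formulations are fully set there, so each should be close to its settled modulus when the reading is taken.

Next I wonder about water loss, since concentrating a micellar gel stiffens it and the rim contributes most to the torque. The gap holds about 1 ml and exposes only about 0.8 cm² at its edge. Reaching 37 °C takes 17 minutes, mostly at mild temperatures and inside a solvent trap. I would expect far too little drying to distort a twofold difference, and anything that happens nearer 50 °C comes after the reading.

Finally, a wide plate and narrow gap make the sample torsionally stiff, so twisting of the instrument could compress the ratio. Taking rough moduli of 5 and 10 kPa, I get sample stiffnesses of about 6 and 12 N·m per radian, against an instrument stiffness of roughly a hundred or more. Even uncorrected, that only lowers a ratio of 2 to about 1.9. The gels would need to approach 100 kPa for serious compression, which is well above what I expect from soft micellar formulations. The same large plate gives ample torque at small strain.

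I expect the recorded elastic moduli at 37 °C to show the real difference. At the same frequency, both will read as set gels, with G′ above G″, and the stiffer formulation will have about twice the G′ of the other.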